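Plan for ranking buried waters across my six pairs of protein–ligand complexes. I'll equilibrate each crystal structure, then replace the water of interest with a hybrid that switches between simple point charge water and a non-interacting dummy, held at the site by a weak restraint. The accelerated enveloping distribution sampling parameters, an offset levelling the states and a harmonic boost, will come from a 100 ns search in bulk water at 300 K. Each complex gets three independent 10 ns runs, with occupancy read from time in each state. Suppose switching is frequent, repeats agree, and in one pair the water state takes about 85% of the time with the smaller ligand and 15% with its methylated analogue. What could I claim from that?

A wrong ranking despite frequent switching and agreeing repeats would require a systematic error that differs between the two complexes. The hybrid and boost are one candidate. However, the end states are ordinary water and no water, and the offset is calibrated in bulk with the same model, so much of the artificial contribution is shared. The boost can still alter raw residence times, often compressing preferences, so free energies require reweighting. The odds here differ about 32-fold, corresponding to roughly 8.6 kJ/mol at 300 K. Reversing the order would need a differential bias that large between nearly identical sites, which is unlikely.

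The step least visible to those checks is equating the dummy state with an empty site. Another water could enter while the hybrid is switched off, making a hydrated pocket look dry, or the weakly restrained hybrid could switch on outside the pocket. To create this contrast, that would have to happen through much of one complex's trajectory. Burial and short dummy intervals make refilling unlikely, and an added methyl would usually leave less room for it. Counting other waters in the site and checking the hybrid's position in the existing trajectories would settle this.

The restraint also sets the volume available to the dummy, which shifts absolute occupancies, potentially by severalfold in the odds. With identical restraints, that factor largely cancels within the pair.

The supportable claim is that, within this force field and the sampled conformations, the water is substantially more stable with the smaller ligand, and methylation disfavours it and probably displaces it. The raw populations suggest a difference of roughly 8 to 9 kJ/mol, to be refined by reweighting. The 85% and 15% figures serve as ranking scores and need reweighting and a restraint correction before being quoted as physical occupancies. They do not establish that the methylated ligand binds more tightly, since that also depends on its own contacts and desolvation.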